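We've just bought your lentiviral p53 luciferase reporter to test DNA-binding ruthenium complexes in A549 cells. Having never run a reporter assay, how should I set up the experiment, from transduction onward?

Make a stable pool and validate it before testing your complexes. A549 cells have wild-type p53, so they suit this well.

1. Check the datasheet for titer, selection marker and luciferase type, and follow your institution's lentiviral containment rules, usually BSL-2.
2. Transduce at 30 to 50% confluence, trying MOIs of 1, 3 and 10 with 8 µg/mL polybrene. Change the medium the next day.
3. Start selection at 48 to 72 hours, continuing until untransduced controls die. For puromycin, 1 to 2 µg/mL is typical, but run a kill curve. Freeze early stocks.
4. Seed 5,000 to 10,000 cells per well in white 96-well plates. The next day, confirm induction with overnight 10 µM nutlin-3a or 10 µM etoposide.
5. Test eight threefold dilutions from about 50 µM, in triplicate, at 8 and 24 hours. Include vehicle, positive controls and cell-free blanks.
6. Add substrate, read luminescence, subtract blanks and normalize to viability on a parallel plate. Report fold over vehicle from three independent runs.

Ruthenium complexes can absorb the emitted light or inhibit luciferase, so add each to nutlin-induced wells just before reading. An immediate drop means interference.

Follow up hits by p21 qPCR or western, but agreement doesn't prove p53 activation, because intercalators that destabilize nucleosomes can induce both reporter and targets without p53. This may not hold for your complexes or cells, so check hits with TP53 siRNA or matched knockout cells, where the etoposide response should disappear.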